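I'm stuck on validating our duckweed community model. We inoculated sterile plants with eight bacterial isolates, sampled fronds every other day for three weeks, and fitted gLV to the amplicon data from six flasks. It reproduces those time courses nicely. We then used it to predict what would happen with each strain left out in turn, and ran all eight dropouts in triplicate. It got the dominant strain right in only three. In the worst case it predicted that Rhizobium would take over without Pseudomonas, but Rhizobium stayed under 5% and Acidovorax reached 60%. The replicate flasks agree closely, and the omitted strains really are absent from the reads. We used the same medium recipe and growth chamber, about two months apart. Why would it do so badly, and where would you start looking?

Most likely, your data never pinned down the interactions. Six flasks with the same inoculum are effectively one trajectory, which many parameter sets can fit while predicting very different dropouts. I'd check in this order:

1. Test whether the parameters are constrained. Refit with bootstrapped flasks, different starting values and different penalties, then simulate the dropouts. If equally good fits pick different winners, train on seven dropouts plus the original data and predict the eighth, rotating through.

2. Check whether you fitted proportions. A strain's share can rise without it growing, creating false interactions. If so, use a compositional model or get loads per frond by qPCR on saved DNA, avoiding chloroplast amplification.

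3. Consider the model's form. If well-constrained fits still fail, fixed pairwise effects may miss cross-feeding or plant responses. Grow Rhizobium, Acidovorax and Pseudomonas on plants singly, in pairs and together. If the pairs cannot predict the trio, try saturating interactions or a consumer-resource model.

4. Rule out a shift between runs. Tight replicates don't exclude changed plants or inocula, so repeat the full community alongside the Pseudomonas dropout.

Next time, vary starting ratios up to a hundredfold, sequence the inocula and sample daily for the first four days. Different starting points will teach you more than extra replicates.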